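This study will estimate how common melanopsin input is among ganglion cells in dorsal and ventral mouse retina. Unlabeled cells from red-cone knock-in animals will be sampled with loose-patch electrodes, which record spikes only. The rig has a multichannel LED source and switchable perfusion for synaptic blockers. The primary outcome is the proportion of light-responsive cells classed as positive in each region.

Count a cell as a putative positive if it passes either of two tests. First, without drugs, compare cone-matched, rod-saturating 10 s steps differing in melanopsin excitation. Require greater late or post-offset firing for the stronger melanopsin stimulus (p < 0.0025), with no equivalent onset gain. Second, test for firing above baseline under blockade at the same threshold.

Blockade alone probably leaves weak cells below spike threshold, whatever the electrode, while the spectral test misses most strong ones. Because evidence across laboratories is inconsistent, verify specificity in melanopsin-knockout retinas.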